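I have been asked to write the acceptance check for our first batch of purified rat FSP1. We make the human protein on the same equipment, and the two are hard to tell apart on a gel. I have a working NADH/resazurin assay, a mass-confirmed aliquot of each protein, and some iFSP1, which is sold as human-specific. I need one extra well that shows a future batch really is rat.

Most people would add 30 μM iFSP1 and require the rat enzyme to keep working. But that specificity comes from cells. Purified mouse FSP1 is inhibited in this assay, with an IC50 around 13 μM against 0.3 μM for human, so 30 μM suppresses both and about 2 μM separates them. Those figures are thinly supported, and rat may differ. I will titrate both confirmed aliquots from 0.01 to 100 μM under our exact conditions. If the curves separate, I will test at √(human IC50 × rat IC50) and set limits from repeat runs.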